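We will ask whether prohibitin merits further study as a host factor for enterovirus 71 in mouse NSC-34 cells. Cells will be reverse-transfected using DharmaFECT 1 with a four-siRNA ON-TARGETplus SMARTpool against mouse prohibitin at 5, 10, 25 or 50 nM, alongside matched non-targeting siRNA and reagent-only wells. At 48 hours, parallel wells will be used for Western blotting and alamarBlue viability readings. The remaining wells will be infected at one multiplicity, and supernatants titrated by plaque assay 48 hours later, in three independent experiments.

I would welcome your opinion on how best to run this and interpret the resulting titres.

An NSC-34 cell in this experiment takes up lipid and siRNA while attaching. Its prohibitin message falls during the first day, and the protein follows more slowly as it is degraded or diluted by division. At 48 hours, the cell meets virus with reduced prohibitin, and it probably remains depleted through much of the infection. Recovery by 96 hours would weaken an effect but is unlikely to erase it. Lipid stress and medium changes are shared with the matched controls, provided the loosely attached cells are washed gently with warm medium.

The main concern is the cell's condition during those last two days. Prohibitin supports the inner mitochondrial membrane, so a cell that reduces alamarBlue normally at 48 hours could later divide more slowly or deteriorate. Partial depletion is more likely to slow growth modestly than to kill the culture. That could plausibly explain a roughly twofold fall in titre, but a tenfold fall would require substantial cell loss or metabolic impairment. Extra uninfected wells, read at 96 hours by alamarBlue, cell count and Western blot, would reveal most such problems.

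The cell may also lose unintended transcripts, particularly at 50 nM. Pooling and chemical modification reduce this risk, so an effect at 10 or 25 nM that tracks protein loss is adequate for an initial screen.

The design suits the question, with those endpoint wells added. Keep cultures subconfluent at infection, wash away the inoculum, take a baseline supernatant, and compare log titres with non-targeting siRNA at the same concentration. A reproducible fall that follows knockdown and clearly exceeds any loss of cell number or viability justifies further study, starting with individual siRNAs and rescue. A fall seen only in ailing cultures is inconclusive, while unchanged titres despite sustained knockdown argue against a strong requirement under these conditions.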